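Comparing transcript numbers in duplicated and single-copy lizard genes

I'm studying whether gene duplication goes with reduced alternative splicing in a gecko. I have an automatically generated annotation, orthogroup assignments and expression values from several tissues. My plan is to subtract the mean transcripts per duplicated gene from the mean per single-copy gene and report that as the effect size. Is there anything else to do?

That subtraction could understate the difference if your annotation software stopped saving transcripts after a fixed number. Whichever class is richer would usually lose more. As pure arithmetic, if a fifth of a class hits the limit and those genes each lose three models, its mean drops by 0.6.

To find out, tabulate transcript numbers for all genes, unfiltered. A tail that dwindles to occasional large values needs no special treatment. A cliff at a small or round number, especially with genes heaped against it, suggests a cap. Independent gene models or long reads can help confirm it.

Given a cliff, treat that value as a lower bound and label it accordingly in plots. Present the fraction of each class sitting there, then compute both means without those genes. Your effect size now applies only beneath the cap, with no guarantee of being closer to the overall truth.

Finally, perform a permutation Wilcoxon test, stratified by expression, both excluding capped genes and tying them in first place. If the verdict changes, tell readers it depends on incompletely known counts.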